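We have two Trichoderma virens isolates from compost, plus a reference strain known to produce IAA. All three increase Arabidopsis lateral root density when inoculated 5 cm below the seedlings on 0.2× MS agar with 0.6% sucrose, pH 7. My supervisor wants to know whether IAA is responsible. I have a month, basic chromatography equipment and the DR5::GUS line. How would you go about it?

Find out whether each strain makes IAA in your plate medium, including the reference. Known producers can stimulate lateral roots on dilute MS yet give neither detectable IAA nor auxin activity in it, even with excess tryptophan. Testing rich broth alone would hide this.

1. Start each strain in potato dextrose broth and in your exact MS recipe without agar. At 48 hours, share the mycelium between fresh flasks of the same medium containing either no tryptophan or 10 mM. Harvest 48 hours later. Carry fungus-free flasks throughout, and spike some medium with IAA to check recovery.

2. Adjust 30 mL of each filtrate to pH 3 and shake with 15 mL of ethyl acetate in the dark. Evaporate the organic layer and take it up in 50 µL.

3. Load 5 µL on silica next to indole standards. Develop in 40:20:5:1 hexane, ethyl acetate, isopropanol and acetic acid. In a fume hood, spray with one part van Urk to three parts Salkowski reagent, then heat at 90°C for seven minutes.

4. Score probable IAA only when position and colour both match and tryptophan strengthens the spot. In MS, T. virens can make a compound that runs with IAA but stains differently and fades with tryptophan. A tube Salkowski test cannot identify IAA either.

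5. Incubate DR5::GUS seedlings with each extract for 24 hours and examine stained leaves and roots against solvent and IAA treatments. Convincing spots can be inactive. Use extracts, since live fungus may suppress the primary root tip signal while promoting branching.

Positive MS extracts make IAA a plausible contributor. If only broth is positive, your assays work, but production on your plates is unsupported. Try divided plates next to test volatiles, with a carbon dioxide control. You still cannot exclude IAA, because roots might induce it and trace amounts require mass spectrometry. Nor will you know which difference between the media matters. Confirm any growth benefit in soil, where it can reverse.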